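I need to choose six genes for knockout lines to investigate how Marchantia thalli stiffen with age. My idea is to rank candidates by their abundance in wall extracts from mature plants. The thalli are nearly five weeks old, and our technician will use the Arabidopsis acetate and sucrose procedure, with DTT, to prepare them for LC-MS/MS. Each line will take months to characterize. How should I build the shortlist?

Your shortlist depends first on what is in the blender. With only DTT as reductant, mature thalli can give almost black extracts. Oxidized phenolics can bind proteins and hamper identification, so good candidates might never reach your ranking. Gel filtration afterwards does not take the color out.

Have your technician add 10 mM TCEP, an acid-tolerant reductant, together with 20 mM DTT and protease inhibitors immediately before homogenizing. The acetate and sucrose buffer should also contain polyvinylpolypyrrolidone, starting at 1%. Correct the pH to 4.6 after these additions, then purify and salt-extract the walls as planned, allowing 35–40 g per replicate.

The case for TCEP rests on lighter extracts and successful proteomics, with no measured increase in identifications. Check one preparation for light brown color and crisp gel bands before committing the rest.

Next, keep the predicted wall proteins, which should be roughly a third to a little under half of the list. Rank those found consistently by abundance and plausible function. Do not rule out undetected candidates, because salt leaves covalently anchored proteins behind.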